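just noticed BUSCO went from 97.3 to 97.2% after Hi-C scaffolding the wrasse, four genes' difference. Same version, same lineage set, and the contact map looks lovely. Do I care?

No, a change of four genes is normal after scaffolding. Joining or breaking contigs changes the sequence context BUSCO searches, so a few borderline predictions can flip even when the genes themselves are intact. With a clean contact map, report 97.2% for the final assembly and carry on to repeat masking and annotation. Just keep the unplaced scaffolds in the release, since they can hold real genes.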